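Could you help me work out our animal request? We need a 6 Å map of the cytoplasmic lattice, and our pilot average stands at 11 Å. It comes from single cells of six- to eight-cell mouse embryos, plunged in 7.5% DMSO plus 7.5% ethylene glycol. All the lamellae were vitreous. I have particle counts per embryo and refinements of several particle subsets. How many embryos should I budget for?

Base the request on a fresh pilot with less cryoprotectant. You used the whole-embryo dose, which needlessly reduces contrast in single cells. Extrapolating from those harder-to-align particles could inflate your animal numbers, and vitreous ice gives no warning of this.

First, load blastomeres in KSOM with 1.75% of each agent for 3 minutes, followed by 2.33% for 3 minutes, and plunge them well spaced. Expect reliable vitrification at 2.33% and incomplete vitrification if you stop at 1.75%. Bracket the final dose on your equipment and take the lowest dependable one.

Next, refine subsets of the new particles. Plot 1/d² against ln N, with d the resolution and N the particle count. The slope is 2/B. From a measured point (N₀, d₀), calculate:

N = N₀ × exp[(B/2) × (1/6² − 1/d₀²)]

Divide N by your usable particles per embryo to get the budget.

The benefit of lowering cryoprotectant alone has not been isolated, so don't assume a particular saving. Keep milling and imaging the same between pilots and see whether B falls.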